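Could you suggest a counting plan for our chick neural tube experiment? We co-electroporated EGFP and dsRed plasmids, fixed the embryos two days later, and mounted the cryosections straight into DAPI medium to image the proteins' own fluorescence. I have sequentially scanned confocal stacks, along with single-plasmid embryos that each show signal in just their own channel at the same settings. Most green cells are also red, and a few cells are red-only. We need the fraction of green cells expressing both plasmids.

Overlap like this arises because the pulses drive a mixture of plasmids into the same cells, so a cell that takes up one usually takes up the other. The pattern can mislead after immunostaining, since some rabbit anti-RFP antibodies also recognize EGFP and make EGFP-only cells appear red. Your sections went straight into mountant, so there is no antibody to cross-react. Your single-plasmid embryos also show that the channels are separate. You can read the overlap as co-expression and count normally.

1. Set each channel's threshold using the embryos that lack that reporter, and keep it fixed.
2. Sample sections at regular intervals through the electroporated region.
3. Identify individual cells by DAPI, checking through the stack so that superimposed neighbors are not merged.
4. Mark the green cells with the red channel hidden, then score each for red.
5. Divide double-positive cells by all green cells in each embryo, and report the mean and spread across embryos.

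Describe the result as detectable co-expression, since very dim cells may fall below threshold.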